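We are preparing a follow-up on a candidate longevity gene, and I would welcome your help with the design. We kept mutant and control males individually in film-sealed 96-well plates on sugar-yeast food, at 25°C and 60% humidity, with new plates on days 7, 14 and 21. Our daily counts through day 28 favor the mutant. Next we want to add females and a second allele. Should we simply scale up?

Counts like yours arise from deaths of old age mixed with accidents in the well. As moist food sits under film, condensed droplets grow and join, apparently killing some genotypes more readily than others. Your mutant might simply withstand damp better, and more flies on the same schedule would reproduce that bias.

1. Make transfers every 2–3 days the standard for all groups. This matters most, so postpone the second allele if necessary.
2. Keep your plate format, because wider wells are no remedy and may disadvantage older flies. Seal about 170 µL of food per well only after it has cooled and its surface has dried.
3. Cut crosses in the film and aspirate each fly to the same position on its next plate.
4. Run replicate weekly plates and conventional vials in parallel for all 28 days, covering each genotype and sex. Evidence for females is lacking, and condensation is only the suspected cause, so record wet or trapped bodies.

If the mutant's advantage fades with frequent transfers, hold off calling it a longevity gene.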